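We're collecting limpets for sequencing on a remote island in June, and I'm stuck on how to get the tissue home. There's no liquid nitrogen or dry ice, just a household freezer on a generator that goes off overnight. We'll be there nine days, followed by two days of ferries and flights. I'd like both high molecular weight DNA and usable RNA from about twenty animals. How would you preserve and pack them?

I'd use RNAlater for RNA and ethanol for DNA, and skip the freezer, since repeated thawing damages both. Keep the limpets alive until dissection, then sample foot muscle, avoiding gut and mucus.

- For RNA, put pieces under 5 mm thick into ten volumes of RNAlater. Keep them in a cool box with ice packs refrozen while the generator runs.
- For DNA, put thin slices into ten volumes of 95 to 100% ethanol, replacing it after 24 hours. Salt-saturated DMSO/EDTA (DESS) is a good alternative if your airline won't accept ethanol.

Pack duplicate screw-cap tubes in separate bags with absorbent material and ice packs, then store at -80°C, draining the RNAlater first. Check permits early, and trial your extraction on local limpets, because mollusc polysaccharides often call for CTAB.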